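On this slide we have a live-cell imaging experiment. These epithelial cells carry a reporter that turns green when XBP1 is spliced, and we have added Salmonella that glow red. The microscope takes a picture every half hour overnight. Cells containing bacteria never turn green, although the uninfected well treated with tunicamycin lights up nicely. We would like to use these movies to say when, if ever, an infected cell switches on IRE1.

A green cell is the product of several events. IRE1 cuts the reporter RNA, the ligase RTCB joins the ends, and the message is translated. Infection can deplete RTCB, so a cell may stay dark while its IRE1 is phosphorylated and signalling to JNK, which needs no splicing. Your bright control well cannot reveal this, because it was never infected.

So put parallel plates beside the microscope. Lyse them with phosphatase inhibitors at one, four, eight and twenty-four hours. Don't skip the first hour, because phosphorylation can fade later. Blot for IRE1 phosphorylated at serine 724, divide by total IRE1, and divide again by that same ratio in mock cells from the same hour. Probe for RTCB and phospho/total JNK too. Then knock down IRE1 to see whether your band and the JNK response disappear.

If phosphorylation repeatedly rises beyond replicate noise, call IRE1 active, and record fluorescence separately as splicing output.

Not every lab sees this mismatch, and nobody should treat RTCB as its proven cause. Check your own line, perhaps by asking whether tunicamycin can still turn infected cells green.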